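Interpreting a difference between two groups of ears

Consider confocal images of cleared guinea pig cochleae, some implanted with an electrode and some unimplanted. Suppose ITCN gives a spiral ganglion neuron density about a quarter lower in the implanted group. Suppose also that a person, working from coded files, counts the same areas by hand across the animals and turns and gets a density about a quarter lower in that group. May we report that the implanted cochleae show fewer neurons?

The blind manual counts show the same proportional drop, and that settles the question. To see why, follow how each number arises.

1. Let U and I be the manual densities in unimplanted and implanted cochleae. The proportional drop seen by a person is 1 − I/U. No plug-in enters this quantity.

2. Let a be the automated-to-manual ratio in the unimplanted group, and b the ratio in the implanted group. ITCN then reports densities of aU and bI.

3. The automated drop is therefore 1 − (b/a) × (I/U). It combines the difference visible to a person with any difference in how the software treats the groups.

4. Trouble arises when a and b differ. In confocal images of cleared, autofluorescent guinea pig cochleae, the ITCN download without a threshold setting has an average ratio of about 1.6, while the UC Santa Barbara version at threshold 0.1 has a ratio near 1. Counting unimplanted ears with the former and implanted ears with the latter would produce an apparent loss even if I equalled U. With automated numbers alone, you would need to establish versions and thresholds and recount any images from the overcounting download.

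5. Now insert the supposed readings. Manual counting gives I/U of about 0.75. Automated counting gives (b/a) × (I/U) of about 0.75 as well. Dividing the second by the first leaves b/a at about 1.

6. It follows that the software has not created the proportional difference. Remove ITCN from the analysis entirely, and the implanted images still contain about a quarter fewer neurons per unit area. This conclusion calls for neither a conversion factor nor a recount.

Read the drop as a real difference in the images. Carry out the usual group comparison, give the ITCN version and threshold in the methods, and report the lower density with the manual counts alongside it.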